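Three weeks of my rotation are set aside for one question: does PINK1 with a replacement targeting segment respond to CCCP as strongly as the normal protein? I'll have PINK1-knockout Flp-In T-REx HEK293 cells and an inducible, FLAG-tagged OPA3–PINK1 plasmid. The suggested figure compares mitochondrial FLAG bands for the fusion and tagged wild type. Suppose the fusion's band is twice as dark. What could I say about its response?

I could say only that more protein is there. In this line, OPA3–PINK1 builds up on mitochondria yet produces no detectable phosphorylation of ubiquitin or Parkin, with or without depolarization. My figure has to show phospho-Ser65 ubiquitin.

I also need a construct I can rely on. HSP60 residues 1–27 followed by PINK1 111–581 gives roughly normal phosphorylation once cells are depolarized. I'll keep Ile111 and everything after it, since starting later preserves expression but loses activation.

Labs disagree about the anchored version, with some seeing it recruit Parkin, so I'll test ours beside wild type, kinase-inactive D384A and the HSP60 fusion. Each gets 3 hours with or without 10 µM CCCP. I'll isolate mitochondria cold, with phosphatase and protease inhibitors and 200 mM chloroacetamide, then blot separately for PINK1, phospho-Ser228 and phospho-ubiquitin. Any signal from the anchored protein counts if it survives titration to depolarized wild-type levels.

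I expect working controls and a dark but silent OPA3 band. With that in hand, I'll spend the remaining time comparing phospho-ubiquitin between HSP60–PINK1 and wild type.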